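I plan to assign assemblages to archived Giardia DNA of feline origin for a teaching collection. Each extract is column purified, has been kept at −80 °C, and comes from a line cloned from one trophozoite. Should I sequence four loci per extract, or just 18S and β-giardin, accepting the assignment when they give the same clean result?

Age might seem the obstacle, but purified DNA keeps well at that temperature.

Accepting a match does raise the question of whether one fault could satisfy both tests. In bacterial screening, a repeatable PCR band and its correct sequence can both come from trace DNA that does not belong to the isolate.

The corresponding danger in Giardia is that 18S and β-giardin both pass over assemblage B, probably by copying a companion assemblage more readily. That is why their agreement cannot exclude zoonotic co-infection in faeces. But it requires two assemblages in the tube, and each of your lines descends from one cell. There is no co-infection to hide.

Take the second option. Sequence the two loci, and label each extract with the assemblage on which they agree.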